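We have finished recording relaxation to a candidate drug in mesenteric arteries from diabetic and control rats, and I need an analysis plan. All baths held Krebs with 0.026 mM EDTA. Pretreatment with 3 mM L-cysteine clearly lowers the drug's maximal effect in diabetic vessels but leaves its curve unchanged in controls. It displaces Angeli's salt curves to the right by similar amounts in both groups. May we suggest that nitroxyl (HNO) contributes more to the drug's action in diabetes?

Yes, provided that a direct statistical comparison bears out the pattern. A contrast like yours can mislead when the Krebs has no chelator, because cysteine may then block an HNO donor in diabetic arteries while missing it in healthy ones. Your baths had EDTA, and the reference donor responded to cysteine in each group. That explanation is excluded, so proceed with a standard analysis.

First, express relaxation as a percentage of preconstriction, and estimate the maximum and pEC50 for every curve. Treat the rat as the experimental unit, averaging any duplicate rings.

Second, subtract each animal's maximum with cysteine from its maximum without. Do likewise for pEC50, converting that difference to a fold shift with 10^ΔpEC50. Summarise both differences by group, with 95% confidence intervals. A depressed maximum is inhibition in its own right, so potency need not change too.

Third, compare the cysteine effect between diabetic and control rats. You can compare those within-animal differences directly or test the group-by-cysteine interaction in a mixed model. A significant effect in one group and a nonsignificant effect in the other would not be enough.

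Fourth, put the Angeli's salt curves through the same calculations and publish them with the buffer composition. They let readers see that the unchanged drug response in control rats is real evidence against extracellular HNO in those vessels.

Finally, match the wording to what a scavenger can tell you. If the groups differ, write that the relaxation is more sensitive to cysteine in diabetes, consistent with a greater HNO contribution. Stop short of claiming proof, because cysteine can also suppress responses to sulfide donors such as Na2S and GYY4137, apparently by reacting with them. Mention that alternative if your drug could plausibly release sulfide. None of these recordings needs repeating before you write them up.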